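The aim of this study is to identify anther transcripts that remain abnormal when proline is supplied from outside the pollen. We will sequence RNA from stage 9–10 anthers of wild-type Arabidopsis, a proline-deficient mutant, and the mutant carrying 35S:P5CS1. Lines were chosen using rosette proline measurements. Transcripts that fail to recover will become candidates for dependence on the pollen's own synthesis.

Failure to recover is interpretable only if floral proline was restored. The transgene may become silent at flowering, and excluding such lines could remove every sample. Each genotype will therefore be split between plain water and 100 mM NaCl, applied twice weekly from flowering onset through harvest. This treatment can replenish floral proline without apparent added harm to pollen. As it is not widely validated, sequencing will require normal pollen in salted wild type, and salted transgenic inflorescence proline near unstressed wild type and clearly above salted mutants. Transcript comparisons will use salted groups.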